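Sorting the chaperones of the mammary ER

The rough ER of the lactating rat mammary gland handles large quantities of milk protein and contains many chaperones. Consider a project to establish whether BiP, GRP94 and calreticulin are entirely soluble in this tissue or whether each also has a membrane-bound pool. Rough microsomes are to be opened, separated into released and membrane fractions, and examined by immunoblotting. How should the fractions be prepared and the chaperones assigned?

The choice of extraction largely determines the answer. Resistance to carbonate at pH 11.2 is the conventional sign of membrane association, but these microsomes keep a little luminal β-casein and protein disulfide isomerase (PDI) after that treatment. The casein residue withstands added saponin, DTT and 1 M KCl, and it can accompany membranes up a gradient. A soluble chaperone may thus appear to have a minor bound pool.

A saponin buffer at pH 7.4 removes β-casein more thoroughly while sparing some αs1-casein, which is probably membrane-bound. Use it with all its components, at 4°C and with protease inhibitors.

1. Prepare 25 mM HEPES-KOH pH 7.4 with 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Suspend 100 µg of microsomal protein in 250 µl for 30 minutes. Do not increase the Tween 20, as a further extraction at 1% (w/v) removes part of the retained αs1-casein.
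2. Collect the membranes at 110,000 g for 1 hour. Reserve the supernatant and rinse the membranes with 10 mM HEPES pH 7.4.
3. Make sucrose solutions in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Adjust the sample to 2 ml at 60% sucrose, then add layers of 40% (2 ml) and 10% (0.5 ml). Centrifuge for 15 hours at 35,000 g.
4. Take 1 ml fractions from the top. Floating membranes occupy the first three, although the third also contains some loading solution.
5. Immunoblot the fractions, pellet and reserved supernatant, with an unpermeabilised control.

Read the markers first. Calnexin should float, while PDI and β-casein should both have moved into the supernatant. PDI cannot stand in for casein. Once these conditions are met, assign a membrane-associated pool to any chaperone enriched in the floating fractions relative to the lower ones, and score those released with PDI as soluble under these conditions.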